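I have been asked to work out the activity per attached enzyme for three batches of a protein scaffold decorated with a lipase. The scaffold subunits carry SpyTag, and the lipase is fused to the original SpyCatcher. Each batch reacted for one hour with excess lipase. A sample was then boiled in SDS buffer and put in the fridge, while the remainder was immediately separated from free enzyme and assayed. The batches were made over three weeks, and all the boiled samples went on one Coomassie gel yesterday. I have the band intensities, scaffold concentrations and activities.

A gel shows all the conjugate formed until electrophoresis separates the partners, and that may include conjugate made after boiling. Some SpyCatcher possibly refolds in stored samples, and the resulting bond survives reboiling. These tubes held both unreacted partners for up to three weeks, whereas the assayed material lost its free enzyme at one hour.

My denominator is scaffold subunit concentration multiplied by coupled fraction. If that fraction is inflated, activity per enzyme comes out too low, perhaps most for the oldest batch. Twofold inflation seems possible, but the evidence is thin and the dependence on time and temperature is unknown, so I cannot apply a correction. Yesterday's gel gives me upper bounds on coupling and therefore lower bounds on activity per enzyme.

For real estimates, I will do the following.

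1. I will repeat the reactions, staggering any setup work so that all three finish their hour together, with a gel waiting.
2. I will add SDS buffer to a sample of each, heat at 95 °C for five minutes and run it immediately, beside an equal loading of unreacted scaffold. The remainder goes straight to purification and assay.
3. I will calculate the coupled fraction as 1 − U/U0, where U is the unshifted subunit intensity and U0 is the reference intensity.
4. I will divide each activity by the molar concentration of subunits in the assay multiplied by this fraction.

If we want to store samples in future, I must first split an incomplete reaction and compare an immediately run aliquot with aliquots kept for the longest planned time, including thawing and warming. I will also denature the partners separately, mix them at the usual concentrations, and run that mixture fresh and stored. Storage passes only if fresh and stored values agree within replicate variation and the denatured mixture shows negligible conjugate.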